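Why might a negative control look as good as the sample?

Researchers load RNA into cell-derived vesicles by holding them on beads and applying electric pulses. The beads take up RNA too, and some survives washing, so pulsed and unpulsed samples look alike. Covering the beads with carrier RNA first lets real loading show.

Electron microscopists ask whether microtubules attach to particles laid on a plastic film. The film itself can catch microtubules, producing chance contacts, unless it is blocked with serum at the assay temperature. In each case the holder has joined in the binding.

**Exercise**

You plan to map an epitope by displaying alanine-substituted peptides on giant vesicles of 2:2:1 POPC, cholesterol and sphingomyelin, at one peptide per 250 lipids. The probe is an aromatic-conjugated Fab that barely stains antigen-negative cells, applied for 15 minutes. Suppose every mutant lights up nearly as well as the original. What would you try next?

**Solution**

Every sample shares an expanse of supposedly neutral material, whose many feeble contacts can rival one specific site. Lipid here corresponds to the beads and film, and Fab held on it would make essential residues seem dispensable.

Such conjugates can bind bare vesicles with no epitope, and cholesterol encourages this. Cells are probably shielded by their glycocalyx. Unlike carrier RNA or serum, the covering you need is built into the surface. Prepare peptide-free vesicles with 0 to 5 mol% DSPE-PEG2000, and choose the lowest level at which the conjugate reads like unmodified Fab, expecting about 3 mol%. Check that the intact epitope still gives signal, then repeat the scan with that coat.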